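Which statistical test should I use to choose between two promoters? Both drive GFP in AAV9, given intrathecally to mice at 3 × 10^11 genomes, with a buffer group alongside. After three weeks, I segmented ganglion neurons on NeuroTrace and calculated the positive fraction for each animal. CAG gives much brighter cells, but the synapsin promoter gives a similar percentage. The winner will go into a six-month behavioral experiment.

Use the mouse as your unit, but check the counts before testing anything. Intense GFP expression can coincide with loss of NeuroTrace staining, so your segmentation may shortchange CAG while also hiding injury.

For a six-month experiment, injury matters most. Get blinded hematoxylin and eosin grades on adjacent sections: no lesions, increased mononuclear cells, or nodules replacing one or several neurons. Compare neurons per section and the proportions above and below about 22 µm with the buffer group. Similar values argue against extensive loss, though only stereology measures it.

Then lay your masks over unsaturated GFP images and add clearly neuronal, nucleated cells that were skipped, leaving out packed small nuclei and noting unclear profiles. Using the same buffer-derived cutoff everywhere, compute 100 × (original positives + added positives)/(original neurons + added positives). This is a logical repair without formal validation, and it may change little, so compare promoters both with and without it.

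If either group has lesions, its percentage refers to surviving neurons, and a high value is no reason to choose that promoter.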